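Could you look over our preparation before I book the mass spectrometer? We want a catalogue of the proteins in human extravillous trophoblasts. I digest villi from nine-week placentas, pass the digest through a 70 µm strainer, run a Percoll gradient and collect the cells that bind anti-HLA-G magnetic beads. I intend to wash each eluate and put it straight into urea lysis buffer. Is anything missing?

Add a size separation before lysis. Syncytiotrophoblast fragments stain weakly for HLA-G and can survive all three purification steps, so their proteins would enter your catalogue.

Examine a Hoechst-stained aliquot under the microscope for large bodies with several nuclei in one cytoplasm. Spread the remaining eluate in a dish and remove these with a micropipette, leaving the smaller, mononucleated extravillous trophoblasts. Inspect again, then wash and lyse. Evidence on how many fragments to expect is limited, so count them for every placenta. Even a few matter, because each carries several cells' worth of protein.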